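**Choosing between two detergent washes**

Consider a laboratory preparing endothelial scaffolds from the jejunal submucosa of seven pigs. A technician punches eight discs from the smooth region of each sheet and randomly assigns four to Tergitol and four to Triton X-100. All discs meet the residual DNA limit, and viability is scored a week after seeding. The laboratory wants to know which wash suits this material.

Detergent comparisons on this tissue can mislead when one treatment receives smooth material and the other receives wrinkled, as can happen after a lengthwise cut. Here all discs came from the smooth region and were allocated at random, so the ordinary paired analysis is appropriate.

Average the four discs for each detergent within each pig, and subtract the Triton average from the Tergitol average. Report the mean of the seven differences with a t-based confidence interval on six degrees of freedom. An interval excluding zero supports choosing the higher-scoring wash for smooth submucosa.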